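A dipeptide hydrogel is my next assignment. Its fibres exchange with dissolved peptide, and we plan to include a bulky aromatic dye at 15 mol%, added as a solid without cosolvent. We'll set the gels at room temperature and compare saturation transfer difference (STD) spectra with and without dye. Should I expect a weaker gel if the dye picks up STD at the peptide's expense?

Solvent carried in with a dye could soften a gel, but we aren't using any. I'm less comfortable with "at the expense of", because this host is made from its own ligand. Assemblies like that have no quota of sites, and can accommodate a newcomer by growing.

In an amino acid hydrogel, a bulkier, exchanging additive can enter the fibres and stiffen them while gelator STD falls, probably because release slows. Our dye might do likewise, and I'd have wrongly called it a disruptor. The evidence comes from one gelator, so for a dipeptide this is only a suspicion.

Still, lower peptide STD alone can't tell me whether to expect a firmer, similar or weaker gel. I'll quantify dissolved peptide in settled samples by fully relaxed proton NMR with a coaxial standard, matching total peptide in the control. I'll also run carbon-13 cross-polarisation magic angle spinning (CP/MAS) on wet gel. Co-assembled dye should give broad peaks, and if dissolved peptide falls too, I'll tentatively predict stiffening and test it by rheology.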